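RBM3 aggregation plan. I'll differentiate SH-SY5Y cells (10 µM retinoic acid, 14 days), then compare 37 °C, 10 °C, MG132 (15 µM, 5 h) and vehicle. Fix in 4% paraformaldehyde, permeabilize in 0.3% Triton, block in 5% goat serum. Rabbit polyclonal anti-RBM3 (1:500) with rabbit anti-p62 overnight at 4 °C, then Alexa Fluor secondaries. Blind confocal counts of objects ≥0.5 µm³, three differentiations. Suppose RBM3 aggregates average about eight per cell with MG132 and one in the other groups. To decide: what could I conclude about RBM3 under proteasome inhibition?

My first thought is that the polyclonal might stick to clumped protein. Identical staining wouldn't cancel that error, because MG132 cells contain inclusions that the controls largely lack. It is possible, and RBM3 knockdown would test it, but I see a much more certain source of spots.

Both primaries are rabbit antibodies, incubated together. Any anti-rabbit secondary will bind both, whatever its fluorophore, so the RBM3 channel will also show p62. Proteasome inhibition characteristically drives p62 into bright bodies, while untreated cells have few. That alone could readily give eight objects against one, with convincing colocalization, even if RBM3 never moved. Vehicle and cold controls can't subtract a signal that MG132 itself induces, and omitting both primaries would look reassuringly clean.

I therefore couldn't conclude that RBM3 aggregates. The counts would show that MG132 induces objects recognized by at least one antibody, most likely p62 bodies. I'd repeat with mouse or guinea pig anti-p62 and cross-adsorbed secondaries, or with directly conjugated primaries. I'd also stain MG132-treated cells with each primary alone. Only puncta that persist with anti-RBM3 alone and disappear after RBM3 knockdown would support RBM3 recruitment into inclusions.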